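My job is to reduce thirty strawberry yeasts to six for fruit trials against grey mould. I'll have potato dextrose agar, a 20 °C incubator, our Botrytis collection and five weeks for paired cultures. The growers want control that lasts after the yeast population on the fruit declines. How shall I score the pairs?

The effect has to outlast the agent, yet a paired culture shows it with the agent still there. Under continuous exposure, a stalled organism and a dead one can be the same size, and one killed late can be large.

So diameter could favour yeasts whose hold on Botrytis ends when they do, and cost me the killers. That happens with the ash dieback fungus. For grey mould it's a suspicion, which replating should settle.

I'll select on regrowth as well as inhibition, using two Botrytis strains in case killing is strain-specific, with three plates per pairing. Controls will be the mould alone and beside a non-antagonistic yeast, since even an inactive neighbour can slow growth. After measuring diameters, I'll move an equal plug of mould from every plate to fresh agar, avoiding the yeast. Once control plugs have grown well, I'll favour candidates that sharply cut regrowth of at least one strain and inhibit the other beyond the inactive yeast's level.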